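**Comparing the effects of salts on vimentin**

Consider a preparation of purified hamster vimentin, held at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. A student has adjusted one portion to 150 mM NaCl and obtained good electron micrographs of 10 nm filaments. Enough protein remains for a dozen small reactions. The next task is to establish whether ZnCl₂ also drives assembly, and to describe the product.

The customary approach is fixation and negative staining, but zinc reactions leave only sparse, irregular material on grids, even when they contain bundles visible by light microscopy. Poor adsorption or loss during washing is the likely, though untested, explanation.

Instead, assemble the protein where you will observe it. Mix 5 µL with 5 µL of 1 mM ZnCl₂ directly on a glass slide. Prepare another with 5 mM ZnCl₂, since 2.5 mM final is the best documented condition. Add coverslips, leave for 15 minutes at room temperature without drying, and survey wide fields, unwashed, by differential interference contrast. Include NaCl, no-salt and protein-free zinc slides.

To confirm that the fibres contain protein, repeat with one part FITC-labelled vimentin to four parts unlabelled and image by confocal fluorescence. Check assembly independently by spinning at 100,000 × g for 30 minutes and comparing pellet and supernatant on a gel.

Keep electron microscopy for NaCl filaments, which are below optical resolution. These zinc concentrations far exceed free cellular levels, so cells need not contain such bundles.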